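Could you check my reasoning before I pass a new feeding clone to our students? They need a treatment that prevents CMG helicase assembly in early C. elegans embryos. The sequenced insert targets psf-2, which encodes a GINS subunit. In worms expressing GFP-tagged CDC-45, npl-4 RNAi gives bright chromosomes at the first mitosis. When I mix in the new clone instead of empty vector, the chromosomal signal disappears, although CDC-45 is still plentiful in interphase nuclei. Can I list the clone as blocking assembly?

Yes, your mitotic assay is adequate for this purpose.

That assay misleads when the depleted protein might act either in building CMG or in activating it, because both defects can leave mitotic chromosomes bare under npl-4 RNAi. For such a protein, you would film the chromosomes just after meiosis II and ask whether GINS is absent or persists. Your target, however, is part of GINS, and CMG consists of CDC-45, MCM-2-7 and GINS. Without that subunit, there is no complete helicase waiting to be activated. You are only checking that a reagent removes a known component, so finish the validation as usual.

1. Repeat the feeding with independent cultures, keeping the proportion of npl-4 bacteria equal in both mixtures.
2. Image the first mitosis with identical settings, and measure chromosomal CDC-45 against the surrounding signal.
3. Confirm that the empty-vector mixture retains CDC-45 in every session, which shows that unloading is blocked.

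If the loss is reproducible, list the clone as blocking assembly and record the feeding conditions for your students.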